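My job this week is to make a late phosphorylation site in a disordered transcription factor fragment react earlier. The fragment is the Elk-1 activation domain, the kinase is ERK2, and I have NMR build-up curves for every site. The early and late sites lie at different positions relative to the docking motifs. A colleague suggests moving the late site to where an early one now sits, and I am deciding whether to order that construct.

Would relocation be wasted effort? With JNK1 it could be, because roughly 13 to 43 residues downstream of the D-motif, serine versus threonine and the flanks matter far more than distance. But my enzyme is ERK2 acting on Elk-1, where position relative to the docking motifs does govern rates. I will order the construct as suggested, moving the site with its flanks, and remeasure every site because they compete. Findings on such rules are mixed between labs, so I will check the new curves against the parent's before building further.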